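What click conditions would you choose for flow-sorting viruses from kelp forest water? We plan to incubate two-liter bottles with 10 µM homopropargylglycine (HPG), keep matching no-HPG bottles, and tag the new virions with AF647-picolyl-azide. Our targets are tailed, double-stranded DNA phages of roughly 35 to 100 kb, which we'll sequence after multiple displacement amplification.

People will warn you that RNA viruses and genomes under 10 kb are hard to recover, but your targets are neither.

Your harder task is picking out individual specks that the instrument can scarcely see. With so few attachment sites on each, a stain must fill a good share of them while adding little background. Give phages the quick click that suits cells, and many new ones may stay below the gate, leaving active populations out of your sequences.

So go long, dilute and oxygen-free: six hours with 0.1 µM azide. Compared with 30 minutes, this can make virions brighter and the background dimmer while leaving amplifiable DNA. Treat it as a starting point, since the timing hasn't been optimized.

Gas all solutions with argon, then add fresh cocktail to the washed concentrate for final concentrations of 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine, plus your dilute dye. Use a small, well-filled, closed tube at room temperature, away from light. Give the no-HPG sample the full six hours too, wash both, and let it set your threshold.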